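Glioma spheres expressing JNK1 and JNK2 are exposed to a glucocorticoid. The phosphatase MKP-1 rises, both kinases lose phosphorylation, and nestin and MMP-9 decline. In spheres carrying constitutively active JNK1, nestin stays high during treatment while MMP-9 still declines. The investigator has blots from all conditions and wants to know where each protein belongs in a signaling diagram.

A rescue restores only the isoform supplied. Approximate an output as Y = aJ1 + bJ2 + c, where J1 and J2 are isoform activities, a and b are their weights, and c covers other inputs. Treatment lowers both activities, and the construct restores J1. Persistently low MMP-9 therefore fits either dependence on JNK2 or a fall in c, and replication cannot distinguish them.

To expose a and b, knock down each isoform separately and measure both proteins. Then deplete MKP-1 during treatment. If MMP-9 follows JNK2 and its suppression weakens without MKP-1, JNK2 is the leading candidate.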